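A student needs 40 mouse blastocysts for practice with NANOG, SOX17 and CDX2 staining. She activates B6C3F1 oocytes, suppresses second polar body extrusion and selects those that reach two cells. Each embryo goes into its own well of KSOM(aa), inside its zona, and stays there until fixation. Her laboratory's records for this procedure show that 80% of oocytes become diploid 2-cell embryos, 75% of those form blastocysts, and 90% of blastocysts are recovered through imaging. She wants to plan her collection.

**1. When would a good KSOM(aa) record be a poor guide to parthenote yield?**

It would mislead if it came from intact parthenotes or split fertilized embryos and were applied to parthenotes separated at the 2-cell stage. That combination can largely fail in a medium that supports both other groups, although the evidence is from one laboratory. Such work should start with a commercial single-step human IVF medium and a comparison of media on split parthenotes themselves.

**2. Does this student need that comparison?**

No. Her embryos stay whole inside their zonae until fixation, so parthenogenesis is never combined with splitting. KSOM(aa) is adequate for obtaining blastocysts from intact parthenotes, and the records describe the very procedure she will follow. She can keep her medium and use those rates.

**3. How many oocytes should she collect?**

She divides the target by the product of the stage yields: 40/(0.80 × 0.75 × 0.90) is just over 74. Collecting about 85 leaves a margin for ordinary variation between batches.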